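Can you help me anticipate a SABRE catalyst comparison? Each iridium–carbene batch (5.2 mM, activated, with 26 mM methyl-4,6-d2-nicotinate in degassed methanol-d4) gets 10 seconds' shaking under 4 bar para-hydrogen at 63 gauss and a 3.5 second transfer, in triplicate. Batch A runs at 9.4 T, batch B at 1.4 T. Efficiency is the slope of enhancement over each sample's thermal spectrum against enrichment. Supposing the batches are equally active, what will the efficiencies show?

I'll start with what the enhancement divides. Its numerator is the SABRE polarisation, created during shaking at 63 gauss, so equally active batches should produce the same amount whichever spectrometer is waiting. Its denominator is thermal polarisation, which is proportional to the detection field. At room temperature, that is about 0.0032% for protons at 9.4 T and 0.00048% at 1.4 T.

Does using each sample's own thermal spectrum cancel the instrument difference? It cancels coil sensitivity and concentration, but it is also what introduces the field dependence. A polarisation of 1% would read as roughly 310-fold enhancement at 9.4 T and 2,100-fold at 1.4 T. Taking the slope against enrichment preserves that factor, since it multiplies every point.

I also wonder about relaxation during transfer, because the two magnets have different stray fields. However, both transfers last 3.5 seconds, and this deuterated nicotinate has relatively long-lived protons, even allowing for relaxation by the catalyst. I'd roughly expect differences of tens of percent at most, whereas cancelling the field effect would require batch B to lose an extra 85% of its signal.

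So I expect batch B to appear about 6.7 times as efficient as batch A, the ratio 9.4/1.4, despite identical activity. I'd convert each enhancement to absolute polarisation before fitting, or equivalently divide B's slope by 6.7, after which they should roughly agree. To resolve small differences between the batches, I'd run both on one instrument.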